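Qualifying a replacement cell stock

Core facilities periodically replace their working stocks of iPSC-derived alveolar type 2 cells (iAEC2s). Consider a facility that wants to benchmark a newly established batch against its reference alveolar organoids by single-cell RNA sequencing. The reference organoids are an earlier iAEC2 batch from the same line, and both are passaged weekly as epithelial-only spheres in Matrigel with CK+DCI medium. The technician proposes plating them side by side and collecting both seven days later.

The proposal is sound. Separate conditions are called for when the reference consists of primary cells that grow slowly and depend on MRC5 fibroblasts. Extending those feeders to iAEC2s can erode SFTPC expression and bring out KRT17-positive transitional cells within a week. Here the reference is itself an iAEC2 culture. Neither batch needs fibroblasts, and both follow a weekly cycle, so identical handling gives the cleanest comparison.

Dissociate both batches on one day and plate replicate Matrigel droplets at 400 cells/µL. Feed every second day from a single preparation of CK+DCI. After seven days, confirm similar confluence, sort for viability and capture the samples together. Leave any SFTPC reporter out of the gating so that cells losing their identity remain visible.

Measure agreement by Pearson correlation over some 3,000 variable genes, using replicates of the reference as a guide to ordinary variation. Compare cycling fractions, maturation within each cycle phase and the abundance of any SFTPC-low clusters. Consistent differences can then be read as differences between the stocks.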